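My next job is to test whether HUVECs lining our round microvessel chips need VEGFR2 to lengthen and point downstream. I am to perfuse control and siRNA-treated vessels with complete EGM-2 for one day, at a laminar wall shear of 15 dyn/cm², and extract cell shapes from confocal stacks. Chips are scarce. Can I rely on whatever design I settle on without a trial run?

Most people would just perfuse growth medium, but one medium can hide a requirement. I can rely on VEGFR2 knockdown suppressing HUVEC alignment and elongation in M199 and sparing them in EBM-2, so choosing that pair needs no pilot. The outcome in complete EGM-2 isn't established, and whether our chip linings stay intact in low serum needs a trial.

I'll check that first, then run same-donor control and knockdown vessels in both bases with 2% serum and equal shear, confirming depletion in each. Complete EGM-2 will only be an additional comparison.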